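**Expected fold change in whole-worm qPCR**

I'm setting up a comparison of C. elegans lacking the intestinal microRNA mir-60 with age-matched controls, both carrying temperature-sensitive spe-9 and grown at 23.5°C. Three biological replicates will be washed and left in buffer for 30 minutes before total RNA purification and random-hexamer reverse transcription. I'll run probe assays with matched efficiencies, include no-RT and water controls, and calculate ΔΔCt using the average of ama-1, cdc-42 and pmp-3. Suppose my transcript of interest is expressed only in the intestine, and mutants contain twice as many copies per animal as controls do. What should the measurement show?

The measurement should show about a twofold increase in the mutants, corresponding to a ΔΔCt of about −1. With efficiencies near 100%, the target will cross threshold one cycle earlier relative to the references.

Restriction to the intestine doesn't dilute the fold change. Other tissues contribute reference RNA in both strains, but no target in either. If a control animal has T target copies and R reference copies, a mutant has 2T and R, so the normalised ratio doubles. Dilution would arise only if other tissues also expressed the target at an unchanged level.

Could losing mir-60 shift the references themselves? To erase the result, their geometric mean would have to double across the whole animal. These three genes serve unrelated functions: ama-1 encodes an RNA polymerase II subunit, cdc-42 a small GTPase and pmp-3 a peroxisomal transporter. They are also expressed well beyond the intestine, where this microRNA acts. As a rough illustration, if the intestine supplied a quarter of one reference transcript and that share doubled, its whole-animal level would rise by 25%. The three-gene normaliser would rise by only about 8%, and you would read about 1.85-fold, within ordinary qPCR scatter of two. A serious distortion would need a large or coordinated shift, and nothing here suggests one.

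The strains are also matched for age, temperature and spe-9 background, so their tissue composition should be comparable, and both get the same 30 minutes in buffer.

For each replicate, subtract the mean of the three reference Ct values from the target Ct, then subtract the mean control ΔCt. If controls average a ΔCt of 5.0, for example, mutants should average about 4.0, with replicates scattering by a few tenths of a cycle. That gives a fold change of 2^(−ΔΔCt) ≈ 2.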